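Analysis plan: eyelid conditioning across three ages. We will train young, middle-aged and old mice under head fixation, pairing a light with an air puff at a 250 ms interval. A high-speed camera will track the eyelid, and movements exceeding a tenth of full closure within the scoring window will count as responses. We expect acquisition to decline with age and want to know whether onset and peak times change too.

Latency means alone may mislead, because informal experience suggests that this cutoff accepts small, random movements, which might weigh more heavily in poor learners. Controlling for size carries its own risk of erasing a real deficit in immature responses. How well experience with magnetic recording transfers to video is unsettled, so we will check our own footage.

We will plot amplitude against latency at each age and model onset and peak times with and without trial amplitude. Adjusted estimates will be checked against large responses of comparable size.

We will also score stimulus-free footage with identical threshold, window and stability settings, avoiding baselines preselected for stillness. Its detection rate divided by the cued rate will approximate each age group's false share. If that is high, we will try a higher cutoff, an unvalidated remedy, retaining it only if it removes uncued detections and preserves enough responses in old mice.

Unadjusted estimates will be primary if the models agree or false detections are rare. If poorer learners have the larger false share and adjustment reduces the gap, adjusted estimates will be primary, with both reported.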